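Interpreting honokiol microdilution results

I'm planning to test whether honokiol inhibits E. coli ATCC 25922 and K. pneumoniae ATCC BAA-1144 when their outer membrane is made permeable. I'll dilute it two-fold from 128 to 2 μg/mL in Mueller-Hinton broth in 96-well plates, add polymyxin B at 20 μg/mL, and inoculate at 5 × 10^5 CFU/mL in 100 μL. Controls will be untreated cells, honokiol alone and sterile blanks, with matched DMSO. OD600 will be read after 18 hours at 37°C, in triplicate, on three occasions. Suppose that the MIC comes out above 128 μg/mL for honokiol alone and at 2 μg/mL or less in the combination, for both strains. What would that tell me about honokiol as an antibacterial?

The reagent to look at hardest is polymyxin B. It does disrupt the outer membrane, but it also goes on to damage the inner membrane and kill the cell. Susceptible E. coli and K. pneumoniae typically have MICs of roughly 0.25 to 2 μg/mL, so 20 μg/mL is about ten to eighty times the inhibitory concentration. ATCC 25922 is a susceptible reference strain, and I would expect BAA-1144 to be susceptible too. None of your controls contains polymyxin alone, so none would reveal this.

Polymyxin does stick to polystyrene, which lowers its free concentration. However, you would need to lose around 90% or more to permit growth, and adsorption matters mainly at much lower concentrations. It is unlikely to rescue these cultures.

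You may have had polymyxin B nonapeptide in mind. It lacks the fatty acyl tail and terminal amino acid, so it permeabilises with very little killing, and 20 μg/mL is a reasonable concentration for it. Check which compound is in the bottle.

As written, I would expect every combination well to stay clear, even if you left the honokiol out. An apparent MIC of 2 μg/mL or less would therefore tell you nothing about honokiol's activity or about the outer membrane shielding cells from it. You could conclude only that honokiol alone did not prevent growth at nominal concentrations up to 128 μg/mL. To answer your question, use the nonapeptide, or run a checkerboard with polymyxin B extending well below each strain's measured MIC. Include permeabiliser-only wells with matched DMSO, and extend the honokiol dilutions below 2 μg/mL. If those controls grow well and honokiol then inhibits in a dose-dependent way, you have evidence of activity that the outer membrane normally masks.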